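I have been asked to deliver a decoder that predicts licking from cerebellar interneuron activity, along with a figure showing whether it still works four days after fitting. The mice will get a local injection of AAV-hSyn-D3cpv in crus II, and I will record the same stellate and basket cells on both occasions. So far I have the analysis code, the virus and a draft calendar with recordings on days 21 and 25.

Dying cells would masquerade as decoder drift, so those dates must move. Interneurons near this injection are bright by days 3–4 but may last only until about day 6, or day 12 with mannitol. I will give 15% mannitol, 30 mL/kg intraperitoneally, 15 minutes before the virus and finish by day 10. Subtracting my four-day gap makes day 6 the latest start. I will teach licking before surgery, allow three days of recovery and record on days 5 and 9. These timings rest on little evidence, so I will first check pilot mice for beaded axons and missing cells.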